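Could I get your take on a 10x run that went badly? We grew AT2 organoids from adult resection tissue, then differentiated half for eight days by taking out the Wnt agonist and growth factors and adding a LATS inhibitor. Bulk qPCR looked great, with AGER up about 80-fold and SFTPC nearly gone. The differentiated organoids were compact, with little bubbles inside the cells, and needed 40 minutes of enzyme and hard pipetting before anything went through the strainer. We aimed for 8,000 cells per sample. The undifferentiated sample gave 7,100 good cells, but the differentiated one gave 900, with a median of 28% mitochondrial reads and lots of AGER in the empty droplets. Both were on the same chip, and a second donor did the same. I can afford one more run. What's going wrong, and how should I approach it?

Most likely your induction medium is making organoids that can't be dissociated intact. Withdrawal plus LATS inhibition gives strong markers, but can leave adult organoids compact and vacuolated. Forty minutes of enzyme and hard pipetting then tears the cells, leaving mitochondria-rich remnants and spilling AGER into the empty droplets. The good sample clears the chip.

I'd add the inhibitor to complete expansion medium for seven days instead, since AGER induction doesn't need withdrawal. Expect AT2 cells alongside largely transitional AT1-like cells, so weaker bulk qPCR changes. Digest in TrypLE, pipetting gently and checking every four minutes for up to 30. The gain isn't guaranteed, so pilot it first, counting live AGER-positive singlets per dome.

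Also exclude death in culture with calcein and propidium iodide on intact organoids. If many cells are dead, try four or five days of induction or less inhibitor, and recheck AGER.

If the pilot is poor, or you need the withdrawal condition itself, spend the run on nuclei, from both conditions so they stay comparable. Rehearse on spare domes. Remove the Matrigel cold, snap-freeze the pellets, and Dounce in cold detergent lysis buffer with RNase inhibitor, checking at about three and five minutes. Wash in 1% BSA with RNase inhibitor, filter, and count with a fluorescent stain, since debris inflates counts. Only book the run once you get smooth, single nuclei at roughly 1,000 per µL. Freezing lets you run both donors together, and you should include introns when mapping.

If nuclei are poor, 10x Flex lets you fix before dissociating, though it needs its own kit and pilot and reads only probed genes. I wouldn't rely on dead cell removal or the existing 900 cells, as the survivors probably favour the least differentiated.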